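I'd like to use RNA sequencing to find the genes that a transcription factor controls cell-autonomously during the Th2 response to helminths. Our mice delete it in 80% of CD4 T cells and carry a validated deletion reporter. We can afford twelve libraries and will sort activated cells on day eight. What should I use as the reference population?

A reference must have received the inducing signal, and here that signal comes largely from the population you are mutating. Remove most of the senders, and normal cells may leave the same programme switched off.

Your reporter-negative escapers could therefore lack Th2 transcripts too, probably from IL-4 deprivation. The genes you most want would then drop off your list. Separate control mice would expose that failure, but as a reference they mix intrinsic and environmental effects.

Since equal expression in escapers and deleted cells cannot exclude cell-autonomous control, use wild-type donor cells from mixed chimeras. Reconstitute irradiated CD45.1 hosts 1:1 with CD45.1/CD45.2 control and CD45.2 mutant marrow, and infect at least eight weeks later. Before paying for libraries, confirm a strong GATA3+ IL-4+ response in the control donor, lowering the mutant share if necessary. Then sort control and deleted donor cells from each of six mice, and analyse them as pairs.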